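Standard laboratory stocks have quirks unrelated to their jobs, and experiments inherit them. The bacterium HT115 is fed to worms to silence genes. Normal worms thrive on it, but a stock with an unnoticed copper-uptake mutation develops at about half speed, and the wrong gene may take the blame.

Likewise, the fly line 109-30-Gal4 is used simply to activate genes in the ovary, yet its insertion damages the gene *sickie*. Crossed to one lethal *sickie* allele, it yields essentially no adults bearing both. In each case, components that seem sound separately fail in combination.

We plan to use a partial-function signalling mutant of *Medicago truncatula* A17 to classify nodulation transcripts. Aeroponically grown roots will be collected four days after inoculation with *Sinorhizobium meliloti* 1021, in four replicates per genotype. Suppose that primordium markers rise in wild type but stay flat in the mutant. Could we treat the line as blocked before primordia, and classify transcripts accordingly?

This classification would depend on combining a compromised genotype with a supposedly neutral tool. Strain 1021, which serves A17 only moderately well, takes the place of the worm diet or fly driver, and the weak allele supplies the second vulnerability. A healthy control cannot test that combination. Flat markers might reflect a delay peculiar to the pairing, leading us to place the block too early and miss later targets. The resemblance implies no common mechanism: the plant effect is unexplained, and documented for a single allele.

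We could conclude only that induction was lacking on day 4 with 1021, because a weak allele's apparent stopping point can move with the strain. Before sequencing, inoculate both genotypes with equal densities of either 1021 or the highly compatible *S. medicae* WSM419. Count primordia, white nodules and pink nodules near days 4, 10 and 18. If WSM419 gives timely primordia, report the delay as strain-dependent and abandon the early-block label.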